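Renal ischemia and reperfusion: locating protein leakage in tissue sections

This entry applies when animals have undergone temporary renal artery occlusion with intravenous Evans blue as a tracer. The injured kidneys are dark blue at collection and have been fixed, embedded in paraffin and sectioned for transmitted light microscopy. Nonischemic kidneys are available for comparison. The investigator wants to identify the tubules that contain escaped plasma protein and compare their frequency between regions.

**Likely problem.** Tubules may appear colorless while vessels are plainly blue. This does not show that the barrier held. Leaked dye can be invisible in thin sections, possibly because the light path is short or processing removes it. Neither explanation has been tested, and dropping the counterstain does not help.

**Remedy.** Detect the albumin itself with an antibody. Existing blocks can be used.

1. Confirm that dye was given about five minutes before unclamping and that controls also received it.
2. Assess overall leak from photographs of bisected kidneys, and swelling from 100 × kidney weight / body weight.
3. Dewax, perform antigen retrieval and quench tissue peroxidase.
4. Incubate overnight at 4 °C with rabbit monoclonal anti-albumin diluted 1:1000 in 10% goat serum.
5. Apply peroxidase-linked secondary (1:400, 50 minutes), diaminobenzidine (DAB, five minutes) and hematoxylin (one minute).
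6. Alter retrieval and dilution if nonischemic tissue shows more than light staining of vessels and small tubular droplets.
7. Report, by zone, the percentage of tubules with brown luminal material or diffuse brown cytoplasm. Include the corticomedullary boundary. Omit intravascular signal and reabsorption droplets.
8. Read blood entry from an adjacent unstained slide. Red cells are blue if they entered during reperfusion and unstained if they were present earlier. Engorged blue vessels point to trapping. Dye-free glomeruli and capillaries point to absent reflow and give no information about permeability.

**Verification.** Run injured tissue without primary antibody and with DAB alone, since red cells and heme casts can mimic a positive result. True staining should be consistent with gross blueness and increased weight.

**Scope.** Support is qualitative and confined to rat arterial clamping, so compare the same tubules on both slides in your own material. Pedicle clamping may alter congestion. This entry does not address fluorescence, frozen or thick sections, or extraction assays. Albumin staining cannot date the leak or identify its capillary source.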